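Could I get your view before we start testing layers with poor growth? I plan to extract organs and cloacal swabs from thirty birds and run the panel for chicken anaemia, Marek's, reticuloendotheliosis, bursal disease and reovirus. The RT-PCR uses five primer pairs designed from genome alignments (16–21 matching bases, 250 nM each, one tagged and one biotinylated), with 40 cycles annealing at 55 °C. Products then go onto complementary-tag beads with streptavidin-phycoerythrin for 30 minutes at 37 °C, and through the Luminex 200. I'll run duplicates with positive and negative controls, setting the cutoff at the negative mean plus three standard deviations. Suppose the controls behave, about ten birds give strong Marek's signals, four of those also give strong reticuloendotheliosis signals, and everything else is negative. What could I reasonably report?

A bead lights up when it captures a product carrying both its matching tag and biotin, so a signal normally needs two primers to amplify the same template, followed by correct tag hybridisation. With ten primers pooled for 40 cycles, could something light the wrong bead? An unrelated organism would need close matches to two 16–21 base sequences, facing each other a short distance apart, which is unlikely with primers chosen from alignments. Primer dimers should also appear in the negatives, and stray hybridisation tends to give signals near the cutoff, whereas yours would be strong.

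The reticuloendotheliosis positives all fall among the Marek's birds, so I'd consider whether Marek's product is spilling onto that bead. But then all ten strong Marek's samples should do it to some degree, and six are negative. The other three bead sets stay dark too, as do about twenty birds that presumably carry much the same background flora. Cross-reaction doesn't fit that pattern, so I'd accept the signals.

You could report Marek's disease virus nucleic acid in about ten of thirty birds (33%), with reticuloendotheliosis virus co-detected in four (13% of those tested, or 40% of the Marek's positives). Chicken anaemia virus, bursal disease virus and reovirus were not detected. List the positive specimen types, and give the vaccination history and any lesions alongside, as usual for a Marek's PCR result, so the flock veterinarian can judge its bearing on the poor growth.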